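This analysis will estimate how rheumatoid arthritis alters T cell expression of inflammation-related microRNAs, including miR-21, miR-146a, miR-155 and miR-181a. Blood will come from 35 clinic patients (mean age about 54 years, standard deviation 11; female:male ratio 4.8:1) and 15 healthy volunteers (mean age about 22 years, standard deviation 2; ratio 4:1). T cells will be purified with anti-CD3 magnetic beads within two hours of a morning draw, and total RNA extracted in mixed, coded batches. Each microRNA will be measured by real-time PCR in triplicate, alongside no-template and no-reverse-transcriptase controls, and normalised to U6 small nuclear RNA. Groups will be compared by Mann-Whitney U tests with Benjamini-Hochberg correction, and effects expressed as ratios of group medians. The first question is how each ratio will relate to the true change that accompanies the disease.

I notice that the groups differ by about 32 years as well as by diagnosis. Two standard deviations put most controls at 18–26 and most patients at 32–76, so there is essentially no overlap from which to adjust for age.

Could ageing rival the disease effect? Over those decades, naive cells might fall from roughly 50–60% of T cells to 30–40%, and CD3 beads collect that changing mixture. Memory cells tend to carry more miR-21, miR-146a and miR-155, while miR-181a declines with age. If memory cells held four times as much of a microRNA, moving from 45% to 65% memory would alone give about a 1.25-fold rise, before any changes within subsets. My rough allowance for ageing is therefore 1.2- to 2-fold, against plausible disease effects of 1.5- to 3-fold. Those are comparable, and U6 normalisation cannot separate them.

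I expect each ratio to approximate the disease effect multiplied by an age effect, probably overstating increases in miR-21, miR-146a and miR-155, and exaggerating a fall or masking a rise in miR-181a. I would recruit controls matched for age and sex, ideally measuring naive and memory proportions too. Otherwise, I could only report differences between older patients and young volunteers.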